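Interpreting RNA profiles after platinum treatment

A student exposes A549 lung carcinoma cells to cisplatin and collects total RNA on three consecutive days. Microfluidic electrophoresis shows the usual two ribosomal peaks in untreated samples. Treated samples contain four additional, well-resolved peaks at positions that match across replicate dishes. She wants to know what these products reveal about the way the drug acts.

Test the experimental cultures for Mycoplasma by PCR before drawing any mechanism from such peaks. Fixed positions naturally suggest an enzyme cutting at chosen sites, but the usual chemotherapy response in uninfected cells is a broad rise in signal between the ribosomal peaks and below 18S. Infection can substitute a handful of well-resolved products. Matching dishes offer no protection because they descend from one stock, and undamaged control RNA is compatible with infection.

A positive result calls for repeating the time course in clean cells, or in cured cells that have passed a second test. If the profile becomes diffuse, infection is implicated, and the diffuse material is the response to measure. If the four peaks remain, specific cleavage deserves investigation, since apoptotic and antiviral pathways can both generate discrete products. This repeat is necessary because evidence for the infection effect is narrow and shape alone cannot identify the cause.

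Northern blotting cannot replace these checks. Even fragments shown to come from human 28S may owe their pattern to infection.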